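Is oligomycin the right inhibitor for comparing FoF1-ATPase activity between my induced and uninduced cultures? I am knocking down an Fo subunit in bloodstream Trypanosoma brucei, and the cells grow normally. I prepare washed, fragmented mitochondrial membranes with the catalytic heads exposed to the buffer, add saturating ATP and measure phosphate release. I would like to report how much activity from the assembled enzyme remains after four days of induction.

Subtract the rate with saturating oligomycin from the rate without it, using equal protein and the linear part of each reaction. Then divide the induced difference by the uninduced difference.

Oligomycin discriminates poorly in live-cell viability screens, where spare ATPase masks partial loss and blocking the ADP/ATP carrier with carboxyatractyloside works better. Your fragments expose the enzyme directly to ATP, so the carrier plays no part and no reserve hides a lower rate. Go ahead, and label the result oligomycin-sensitive activity, which excludes free F1.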